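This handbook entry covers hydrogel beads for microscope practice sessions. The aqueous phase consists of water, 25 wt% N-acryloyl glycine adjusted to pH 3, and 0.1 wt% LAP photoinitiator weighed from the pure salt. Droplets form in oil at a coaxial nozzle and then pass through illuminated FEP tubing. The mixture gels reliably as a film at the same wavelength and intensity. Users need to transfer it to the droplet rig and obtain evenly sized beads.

1. Check what the initiator contains. Film loadings cause trouble when the product is mostly surfactant, as water-dispersible TPO is, because the surfactant lowers interfacial tension and encourages jetting. Pure LAP brings no such carrier, so use the established 0.1 wt%. A hundredfold cut would needlessly risk a poor cure.

2. Allow at least ten times the film gel time under the lamp, to leave a margin for curing in tubing. Calculate the exposure as illuminated volume divided by the sum of the oil and aqueous flows.

3. Start the oil, introduce the aqueous phase, and adjust both until drops detach regularly near the tip. Steady dripping is what produces even sizes.

4. Discard the material made while the flows were settling, since it does not represent the final conditions.

5. Measure about 100 beads in oil. Accept the sizes if the standard deviation is less than 10% of the mean diameter.

6. Confirm conversion by FTIR, because a round bead can still contain unreacted monomer. Extend the exposure if necessary.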